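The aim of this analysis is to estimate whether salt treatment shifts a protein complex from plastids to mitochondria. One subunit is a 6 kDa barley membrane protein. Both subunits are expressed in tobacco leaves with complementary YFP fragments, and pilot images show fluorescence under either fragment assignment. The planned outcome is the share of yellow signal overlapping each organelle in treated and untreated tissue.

Before estimating any shift, we will image both assignments against every organelle marker under both conditions. Selecting one by fragment size could conceal a response, since a fusion barred from mitochondria may still fluoresce in plastids. We will also vary the tagged terminus and the inoculum, beginning at a total OD600 of 0.3, because each can change localization. Thresholded Manders coefficients will be reported per configuration across three experiments, without pooling. Any salt effect that depends on configuration will remain provisional until checked with untagged protein.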